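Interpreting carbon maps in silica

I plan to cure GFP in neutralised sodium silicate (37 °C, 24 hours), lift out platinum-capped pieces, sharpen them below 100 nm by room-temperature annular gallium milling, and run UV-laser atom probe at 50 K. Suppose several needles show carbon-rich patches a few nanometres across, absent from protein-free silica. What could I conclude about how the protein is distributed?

Your preparation comes from metallurgy, where specimens are dense, dry and conductive. Silicate cured at 37 °C starts as a wet, porous insulator, so I would first consider shrinkage during curing and in vacuum. This can greatly reduce the distances between proteins. However, it would tend to push molecules together, and is unlikely to turn large aggregates into separate, molecule-sized patches.

Room-temperature milling is also harsher on protein than on metal. Gallium at 30 kV penetrates roughly tens of nanometres, comparable to your needle radius, so you cannot assume that the GFP remains chemically intact. To invalidate the positions, though, milling would have to move carbon several nanometres and gather it into new patches. In a low-gallium core, damaged residue staying near its original site is likelier. Finish at low voltage and exclude gallium-rich regions.

The platinum cap contains carbon that could enter pores, but this should carry platinum with it and appear in your identically prepared blanks. It is a poor explanation for interior patches found only with GFP.

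You could reasonably conclude that protein-derived carbon occupies discrete, nanometre-scale sites in the sampled silica. Since GFP measures roughly 3 by 4 nm, that is consistent with dispersed molecules or very small groups. Reconstruction distorts sizes and carbon is undercounted, so diameter alone will not prove that each is a monomer. The result describes the dried, milled material, and does not establish folding, spacing in the wet gel, or the absence of larger aggregates elsewhere.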